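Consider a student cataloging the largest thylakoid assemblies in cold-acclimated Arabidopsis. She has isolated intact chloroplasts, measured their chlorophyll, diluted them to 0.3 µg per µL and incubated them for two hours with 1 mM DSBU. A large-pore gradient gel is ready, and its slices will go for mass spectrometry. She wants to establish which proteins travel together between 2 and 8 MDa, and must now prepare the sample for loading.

What matters here is that the membranes were cross-linked before extraction. Such material dissolves poorly in digitonin, while dodecyl maltoside liberates chiefly complexes smaller than 2 MDa. The same covalent bonds, however, allow assemblies to survive a much harsher detergent. The appropriate extractant is therefore 1% SDS.

The suspension is combined with an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. It is held at room temperature for 20 minutes and cleared at 20,000 × g for two minutes. Extract representing 20 µg chlorophyll is loaded without Coomassie, and 0.1% SDS replaces the dye at the cathode. Voltage rises from 0 to 100 V over 45 minutes and onward to 460 V over 18 hours.

A parallel SDS lane lacking DSBU reveals whether the large species depend on cross-linking. Recovery is assessed by MS, since staining can understate it. Native standards give only apparent masses here, and the modest evidence available supports improved recovery without proving native organization.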